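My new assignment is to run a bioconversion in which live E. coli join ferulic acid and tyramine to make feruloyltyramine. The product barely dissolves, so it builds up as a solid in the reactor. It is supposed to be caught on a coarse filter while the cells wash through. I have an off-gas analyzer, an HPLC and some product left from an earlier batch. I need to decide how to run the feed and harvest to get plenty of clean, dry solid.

Most people would start by adding that leftover product as seed, hoping for larger crystals and less stress on the cells. Here, pure or crude seed can flatten the supersaturation spike yet leave a broth that clogs the filter. Respiration may recover more readily, but it still drops, and the titer is no better. Perhaps growth gets spread over many small particles, although that is unconfirmed. So I will let the product nucleate by itself.

1. I will express the enzymes in defined salts medium at pH 7. At an OD600 of 50–75 and 22–28 °C, I will feed ferulic acid at about 5 mM/h with 10% excess tyramine.
2. I will allow dissolved product to reach seven to ten times its solubility. It should then fall to about 0.2 mM.
3. I will follow the carbon transfer rate, expecting it to fall by about half and recover unaided within five hours. A lasting drop with accumulating substrate means a slower feed if early, or harvest if late. Doubling the feed risks early collapse.
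4. I will assay supernatant and whole broth, dissolving the latter's solids in pH 11 buffer. Total minus dissolved gives the precipitated product.
5. I will vacuum-filter the fresh broth through 16–40 µm sintered glass. More than two days in the refrigerator makes filtration much worse.
6. I will wash the cake once or twice with 30–50 mL of 2% HCl for a 1 L run, dry it, and check filtrate loss and purity by mass as well as peak area.

The case against seeding is thin, and smaller doses, sieved seeds and later addition are untested. I will try them only if unseeded runs fail, comparing filtration time and recovery with an unseeded control. Any other product needs its own test, since close relatives can clog even unseeded or suppress respiration lastingly.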